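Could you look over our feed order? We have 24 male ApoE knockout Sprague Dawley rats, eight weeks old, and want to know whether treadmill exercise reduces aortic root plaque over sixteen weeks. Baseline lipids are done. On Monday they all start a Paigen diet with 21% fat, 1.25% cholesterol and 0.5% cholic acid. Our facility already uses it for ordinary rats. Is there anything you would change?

Judging that feed safe from ordinary rats could cost you every knockout inside a fortnight. Wild types manage it for months, whereas knockouts can die abruptly, apparently of fluid in the lungs.

Run the exercise comparison on chow if mild lesions suffice. Otherwise, first try something milder, such as a cholate-free Western diet, in a few knockouts for four weeks or longer. Inspect them at least twice daily, euthanizing for labored breathing, and abandon the diet if lipids keep soaring. Experience varies between labs, so verify survival yourself before committing the cohort.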